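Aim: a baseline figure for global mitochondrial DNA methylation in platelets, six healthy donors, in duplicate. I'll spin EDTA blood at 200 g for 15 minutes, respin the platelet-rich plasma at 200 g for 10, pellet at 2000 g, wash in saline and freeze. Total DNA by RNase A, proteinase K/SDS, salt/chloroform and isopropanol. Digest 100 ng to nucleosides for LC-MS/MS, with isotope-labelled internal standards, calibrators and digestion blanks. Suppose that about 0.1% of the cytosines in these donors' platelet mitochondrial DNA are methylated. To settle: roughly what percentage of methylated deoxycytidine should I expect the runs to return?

Platelets have no nucleus, so their DNA should be mitochondrial and the runs should return about 0.1%. However, nucleoside analysis counts all the DNA present, including that of any leukocytes surviving the soft spins.

Could so few cells matter? A platelet holds roughly four 16.6 kb genomes, or 0.00007 pg of DNA. A leukocyte holds about 6.5 pg, with around 4% of its cytosines methylated. Just one leukocyte per 100,000 platelets therefore supplies half the DNA and lifts the reading to about 2%. Two soft spins could easily leave one per 10,000, making the DNA about 90% nuclear. Neither blanks nor internal standards would reveal this.

I should expect roughly 2–4%, probably towards the upper end, and it will mostly reflect leukocyte methylation. For a mitochondrial baseline, I need to deplete leukocytes by filtration or CD45 beads, remove linear DNA with exonuclease V, and measure the remaining nuclear fraction by qPCR. Even 1% nuclear DNA by mass would turn 0.1% into about 0.14%.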